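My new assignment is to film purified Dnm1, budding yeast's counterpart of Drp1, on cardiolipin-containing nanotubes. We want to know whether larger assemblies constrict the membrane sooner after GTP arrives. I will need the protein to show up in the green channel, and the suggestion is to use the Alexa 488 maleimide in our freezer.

I'll leave that vial alone. Attached to native cysteines of human Drp1 isoform 3, it practically erases cardiolipin-stimulated GTP turnover, and GFP at either end impairs that protein too. Whether Dnm1 follows suit is uncertain, and even the human results differ across labs.

I'll start from a human recipe that works, C-terminal mEGFP mixed 1:1 with unlabeled protein, with N-terminal mEGFP and BODIPY-FL iodoacetamide as possible fallbacks. Mixing could disguise a dead probe, so I'll first compare pure fusion against wild type. I'll film only once it both binds tubes and shows lipid-stimulated hydrolysis.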